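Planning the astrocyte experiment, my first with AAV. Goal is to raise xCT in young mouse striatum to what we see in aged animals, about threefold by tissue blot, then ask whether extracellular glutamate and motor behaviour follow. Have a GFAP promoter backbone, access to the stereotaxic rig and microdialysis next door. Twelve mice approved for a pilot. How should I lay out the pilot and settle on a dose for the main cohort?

I'd use the pilot to find the dose that matches aged cystine uptake. Added xCT can transport less per unit of protein than native xCT, probably because it competes for CD98hc (SLC3A2) to reach the surface. Whether that holds in astrocytes is uncertain, so measure both protein and uptake.

Use three groups of four mice at roughly 3 × 10^8, 1.5 × 10^9 and 7.5 × 10^9 vector genomes per striatum. Package untagged mouse Slc7a11 in AAV5, and inject the opposite side with dose-matched GFAP-GFP to give each animal its own control.

Start around AP +0.8, ML ±1.8 and DV -3.2 mm from the skull at bregma. Deliver 1 µl at 100 nl/min and wait five to ten minutes before withdrawing. Practise with dye in a cadaver first.

At four weeks, measure erastin-sensitive carbon-14 cystine uptake in fresh slices from three mice per dose and from aged animals (check your approval covers these). Blot adjacent slices, dissecting exactly as for your aged samples and running aged tissue alongside. Validate the antibody, ideally on knockout tissue, because many xCT antibodies are unreliable. Section the fourth mouse for spread, astrocyte specificity (Sox9 versus NeuN) and gliosis (GFAP and Iba1). A threefold average can hide a tenfold hotspot.

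Choose the lowest dose matching aged uptake with even coverage and no gliosis beyond the track, interpolating if necessary, even if its band exceeds threefold. If all overshoot on uptake, dilute further. If coverage is patchy, split the dose between two sites.

Order enough virus to use the same lot for the main cohort, injected bilaterally with separate control animals. Expect around 12 to 15 per group for behaviour, and test that before microdialysis, since probes damage the striatum.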